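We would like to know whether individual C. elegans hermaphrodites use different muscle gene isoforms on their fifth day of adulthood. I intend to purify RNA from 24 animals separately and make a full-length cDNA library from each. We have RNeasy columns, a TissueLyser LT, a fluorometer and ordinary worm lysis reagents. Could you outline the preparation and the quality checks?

A worm RNA sample can be degraded and still have a normal concentration. Heating C. elegans in detergent and proteinase K before shearing produces just such samples, which would compromise your full-length libraries. Omit that digestion and keep the RNAlater, chilling and milling together.

Precool 2 mL tubes on dry ice, each holding a 5 mm stainless steel bead. Add one worm in 10 µL of RNAlater, then wait 15 minutes on dry ice and 2 minutes at room temperature. Mill with 600 µL of RLT for 4 minutes at 50 Hz. Spin for 3 minutes at 16,873 × g, combine the supernatant with one volume of 70% ethanol, and purify on an RNeasy Mini column, eluting in 30 µL of water.

One animal supplies too little RNA for routine integrity measurements. Rehearse on three pools of about 30 worms in 30 µL of RNAlater, recording yield and aiming for an RNA Quality Number of 8 or more. Then extract your 24 beside a control pool, and inspect every cDNA size profile before sequencing.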